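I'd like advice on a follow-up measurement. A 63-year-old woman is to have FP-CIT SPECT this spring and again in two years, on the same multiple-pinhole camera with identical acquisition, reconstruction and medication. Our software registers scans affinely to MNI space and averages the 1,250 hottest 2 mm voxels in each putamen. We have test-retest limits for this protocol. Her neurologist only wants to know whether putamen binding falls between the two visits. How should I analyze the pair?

Your usual analysis will answer that, with 1,250 voxels at both visits.

A fixed count causes trouble when people with different head sizes are compared with one another or with a common cutoff. After affine normalization it gives higher ratios in smaller heads, which is why the count is sometimes scaled by the registration's volume factor raised to the power 0.6. Here, one adult is being compared with herself under identical conditions. Her head size and volume factor will be the same on both occasions, so they cannot create a fall between visits.

1. Acquire and reconstruct both scans as planned, keeping the interval from injection to imaging the same.
2. Register each to MNI space with your usual 12-parameter affine transformation, and use the same putamen masks for both.
3. Measure reference uptake in each scan with the region and statistic for which your test-retest limits were established.
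4. Average the 1,250 hottest voxels in the left putamen and in the right putamen at each visit.
5. Calculate the specific binding ratio as SBR = (putamen mean / reference uptake) − 1, giving four values in all.
6. For each side, calculate the percentage change as 100 × (follow-up SBR − baseline SBR) / baseline SBR. Pair left with left and right with right, since the lower side may differ between visits.
7. Compare each change with your test-retest limits, expressed in the same units. Those limits apply directly, because you are using the method they were derived for.

Give the neurologist the baseline value, follow-up value and change for each putamen, along with the interval between scans. If a decrease exceeds the test-retest limit, report that binding has fallen on that side. If both changes lie within the limits, report that there is no measurable decline over the two years.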